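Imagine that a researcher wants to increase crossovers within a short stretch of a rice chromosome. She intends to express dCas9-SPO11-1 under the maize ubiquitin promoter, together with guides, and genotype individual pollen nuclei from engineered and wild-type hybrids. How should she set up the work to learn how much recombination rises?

**Which SPO11-1 sequence should she clone?**

She should use genomic DNA. That fusion rescues sterile spo11-1 Kitaake plants, whereas the shorter cDNA fusion fails.

**Why not simply divide the two recombinant frequencies?**

Spurious recombinants can be as common as genuine ones, pulling the ratio toward one. Mixed parental pollen measures this background, giving (test − background)/(wild type − background).

**What should she verify herself?**

Findings vary by laboratory, so she should confirm rescue in her own null plants, type the parental mixture in every experiment and subtract its frequency.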